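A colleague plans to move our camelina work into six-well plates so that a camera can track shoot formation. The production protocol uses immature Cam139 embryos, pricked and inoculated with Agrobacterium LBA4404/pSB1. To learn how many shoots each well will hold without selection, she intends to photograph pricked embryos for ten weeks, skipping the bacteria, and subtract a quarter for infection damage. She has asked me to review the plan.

Prick and inoculate the pilot embryos, and use their shoot count with nothing subtracted. With this line and strain, the combined treatment gives over twice the unselected shoots of pricking alone. Expect that in wells too, which would put her forecast far too low. Whether the gain comes from the bacteria or the accompanying media and handling is unsettled, but a complete pilot includes them all. Any forecast of transgenic plants needs its own run under hygromycin. I will approve the plan once it includes inoculation.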